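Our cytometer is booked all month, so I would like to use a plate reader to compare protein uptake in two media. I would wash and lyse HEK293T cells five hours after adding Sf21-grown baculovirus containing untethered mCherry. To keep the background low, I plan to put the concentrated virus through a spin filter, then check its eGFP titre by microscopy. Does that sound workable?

Drop the spin filter. Filtering this concentrate sharply reduces the mCherry reaching HEK293T cells, whichever instrument reads it, and the eGFP titre falls too little to warn you. Remove debris earlier by passing the clarified, dilute supernatant through 0.45 µm PVDF, then pellet and resuspend aseptically. Judge the preparation by its five-hour red signal as well as its titre. For your comparison, add equal volumes of unfiltered concentrate in both media, wash thoroughly before lysis, and subtract the readings from untreated cells.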